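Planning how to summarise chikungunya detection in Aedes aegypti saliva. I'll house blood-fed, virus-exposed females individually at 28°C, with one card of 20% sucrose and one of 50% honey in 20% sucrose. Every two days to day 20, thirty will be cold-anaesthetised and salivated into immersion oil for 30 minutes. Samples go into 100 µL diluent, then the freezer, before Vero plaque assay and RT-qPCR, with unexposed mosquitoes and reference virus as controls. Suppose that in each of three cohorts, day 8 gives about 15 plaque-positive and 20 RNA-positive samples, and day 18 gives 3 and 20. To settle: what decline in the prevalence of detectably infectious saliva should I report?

Let's follow a virion out of the mosquito. It is made in a female that has lived at 28°C on sugar and honey, is expelled into oil, waits up to half an hour, and is then diluted, frozen and thawed before meeting a Vero cell. An enveloped virus can lose infectivity along that route while its RNA survives. But day 8 and day 18 virions make the same journey, so with consistent handling and storage those losses set our detection limit without creating a fivefold fall by themselves.

Could the honey be responsible? It has antimicrobial activity, and older females have had longer to eat it. However, sugar meals go to the crop and then the gut, away from the virus replicating in the salivary glands, and any trace left on the mouthparts is heavily diluted and should be present at both ages. We would need a strong, delayed effect that removes most detectable infectivity while leaving RNA prevalence unchanged. We haven't formally excluded that, but nothing here makes it likely.

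We might also wonder whether older females, after chilling, simply fail to salivate. Yet 20 of 30 still deliver viral RNA on day 18, just as on day 8, so wholesale collection failure doesn't fit. They might deliver less virus, but falling below the plaque assay's limit is part of the outcome we have defined.

So we report that the prevalence of detectably infectious saliva fell from about 50% on day 8 to 10% on day 18, or roughly 45 of 90 to 9 of 90. That is a drop of 40 percentage points, or an 80% relative decline, under these rearing and assay conditions. We report RNA prevalence separately as steady at about 67%, and note that plaque-negative saliva does not prove a mosquito unable to transmit.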